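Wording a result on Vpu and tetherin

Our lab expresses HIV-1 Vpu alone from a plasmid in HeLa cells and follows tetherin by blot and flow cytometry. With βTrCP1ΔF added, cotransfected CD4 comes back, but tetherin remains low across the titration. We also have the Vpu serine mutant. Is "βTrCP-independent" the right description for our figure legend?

Not yet. The ΔF construct can miss a dependent target at every dose despite rescuing CD4, though evidence on how often is thin.

Knock out both βTrCP paralogs, verify every allele, and restore each separately. Vpu degrades CD4 and tetherin mainly through βTrCP2, so that add-back is essential. If βTrCP is required, tetherin without Vpu divided by tetherin with Vpu should approach one, then recover.

Compare wild type with the serine mutant in every line. A gap surviving knockout could reflect the mutant's lost AP-1/AP-2 binding, so test whether direct clathrin linkage closes it.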